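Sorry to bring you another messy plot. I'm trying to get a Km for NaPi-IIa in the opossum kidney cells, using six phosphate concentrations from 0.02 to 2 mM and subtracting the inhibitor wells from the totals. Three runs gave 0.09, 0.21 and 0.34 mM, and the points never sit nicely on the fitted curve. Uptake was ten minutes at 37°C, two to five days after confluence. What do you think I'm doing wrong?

My best bet is that ten minutes is too long to give an initial rate, which distorts the curve, while differences in cell age add variation between runs. Your values are in a plausible range, so this should be fixable.

- Check linearity first, using 1, 2, 4, 6 and 10 minutes at 0.02 and 2 mM. Choose a time that is linear at both and consumes under 10% of the label.
- Fix the day after confluence and the time since feeding, since differentiation and phosphate depletion both change expression.
- Check the subtraction by adding sodium-free wells to that plate. A competitive blocker such as phosphonoformate loses effect as phosphate rises, so suspect incomplete block if inhibited and sodium-free wells agree at 0.02 mM but diverge at 2 mM.
- Use eight to ten concentrations in triplicate, mostly between 0.02 and 0.5 mM. At 2 mM, you're taking a small difference between noisy counts, which can drag the whole fit.

Rinse with warm phosphate-free buffer beforehand, stop with three ice-cold washes, and calculate specific activity separately for each concentration. Fit untransformed rates by weighted nonlinear regression and look at the confidence intervals, as your three estimates may overlap.

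If the subtraction stays noisy, fit total uptake with a saturable plus a linear term and report an apparent Km for the cells.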